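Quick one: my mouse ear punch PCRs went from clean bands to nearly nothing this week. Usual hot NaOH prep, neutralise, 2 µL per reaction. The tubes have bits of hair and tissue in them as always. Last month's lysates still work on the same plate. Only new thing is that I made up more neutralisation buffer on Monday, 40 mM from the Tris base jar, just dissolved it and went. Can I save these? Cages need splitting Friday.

Yes, you can very probably save them. The neutraliser in the hot NaOH prep is 40 mM Tris hydrochloride, which is about pH 5 when simply dissolved. Tris base comes out above pH 10, so your lysates are still alkaline and are pushing the PCR out of its working range. The DNA should be fine, and last month's lysates working clears the PCR reagents. To confirm, spot an old and a new lysate on pH paper. The old should be around 8 and the new well above 10.

Make the proper buffer with 0.63 g of Tris hydrochloride in 100 mL of water, without adjusting the pH. If you only have the base, bring a 40 mM solution to about pH 5 with HCl, going slowly near the end because the pH drops quickly.

Assuming the usual recipe of 25 mM NaOH and an equal volume of neutraliser, mix 20 µL of each bad lysate with 20 µL of the new buffer. That should land near pH 8, and the twofold dilution rarely matters for genotyping. Alternatively, add a tenth of a volume of 1 M Tris-HCl at pH 7.5 if there's some on the shelf.

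Try three or four samples today, checking the pH and running 2 µL from the clear liquid alongside an old lysate and water. If the bands return, treat the rest. If they stay faint, try a 1:5 dilution in water with three to five extra cycles. Failing that, ethanol precipitate the DNA, or repeat the prep on the leftover tissue in fresh NaOH, which often yields enough to avoid punching again.

Include a known heterozygote in the final run, since a marginal PCR can lose the larger allele and give you a wrong call. Throw out Monday's bottle, too. If any genotypes are still uncertain on Friday, split by sex and ear mark and sort those mice out afterwards.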